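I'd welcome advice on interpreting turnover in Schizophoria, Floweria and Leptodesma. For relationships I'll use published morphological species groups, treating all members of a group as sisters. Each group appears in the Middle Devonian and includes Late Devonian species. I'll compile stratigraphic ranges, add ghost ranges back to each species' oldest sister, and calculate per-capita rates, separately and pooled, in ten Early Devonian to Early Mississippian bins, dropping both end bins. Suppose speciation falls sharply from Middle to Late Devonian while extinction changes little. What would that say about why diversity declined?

Let's start with why ghost ranges work. On a resolved tree, two sister lineages arise at one split, so the one with the younger fossils must be as old as the other, provided neither is the ancestor. Each split gets its own minimum age, and nested splits can be young. A morphological species group tells us which species belong together, but gives no branching order.

Now let's draw a group with one species appearing in the Eifelian, two in the Givetian, three in the Frasnian and three in the Famennian. If all are sisters, the oldest sister of every later species is the Eifelian one. We extend eight ranges back, and all nine originations land in the Eifelian. Six possible Late Devonian speciation events have vanished.

How much of our dataset does this affect? Every group appears in the Middle Devonian, so every Late Devonian member has its origin moved there. We would get a peak followed by a collapse even if true speciation were constant or rising. Agreement among the three genera just repeats the artefact, and dropping the end bins leaves it intact because the pile-up is in the interior.

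Extinction is affected too. Last appearances stay put, but the ghosts swell the earlier standing diversity with lineages that cannot die before their first fossil. That depresses earlier per-capita extinction and inflates the diversity peak from which we measure decline.

So this result would not show that reduced speciation drove the decline, because the procedure guarantees the fall. Speciation may really have dropped, but to find out we need resolved species-level trees, with ghosts added node by node and possible ancestors allowed for. Meanwhile, we can calculate rates from observed ranges with a sampling correction, and run constant-rate simulations through the group procedure to see how much decline it creates unaided.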